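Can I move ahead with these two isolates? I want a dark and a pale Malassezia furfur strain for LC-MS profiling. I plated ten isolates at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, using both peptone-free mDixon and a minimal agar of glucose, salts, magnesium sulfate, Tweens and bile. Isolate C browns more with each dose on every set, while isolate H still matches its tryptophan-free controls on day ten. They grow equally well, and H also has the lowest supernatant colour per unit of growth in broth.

Yes, take C and H forward. A pale result would be doubtful if it came only from Tween 80 agar at up to 0.5 mg/ml tryptophan, where some able producers show little colour. Carbon and inorganic sulfur supply influence browning along with nitrogen.

Your plates were peptone-free mDixon and a glucose medium containing sulfate, and H stayed pale on both despite good growth. You can read the difference at face value without another screen. Run the planned LC-MS with and without tryptophan to find out which indoles each isolate makes.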